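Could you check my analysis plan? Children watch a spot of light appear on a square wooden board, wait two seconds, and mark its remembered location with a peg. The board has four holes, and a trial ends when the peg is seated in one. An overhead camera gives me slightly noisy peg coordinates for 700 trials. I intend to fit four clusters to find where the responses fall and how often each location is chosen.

Your four-cluster fit is appropriate. Fixing the count causes trouble when people can respond anywhere and you want to discover how many regions attract their memories. You would then pass responses from person to person and map the resulting density. Your pegs can occupy only four holes, so the apparatus supplies the count.

Run k-means with k = 4, starting at the hole positions. Inspect distant points for tracking errors, then tabulate choices by target location. Describe these as choices among four available answers, without claiming that memory has four attractors.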